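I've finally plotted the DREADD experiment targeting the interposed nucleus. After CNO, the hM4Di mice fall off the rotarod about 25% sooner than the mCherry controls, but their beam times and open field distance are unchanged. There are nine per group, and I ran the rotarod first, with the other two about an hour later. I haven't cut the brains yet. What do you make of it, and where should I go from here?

This looks like a plausible coordination deficit, but task is confounded with time since CNO. The rotarod may simply be more sensitive than beam time. A fading drug effect is also possible, though CNO effects often last hours. Equal dosing of the mCherry controls argues against an off-target effect.

Hold off perfusing until you've done the following.

- Score any beam videos blind for hindpaw slips, which can increase without slowing the crossing. Also compare how often each group walks, crawls or fails, since impaired mice can sometimes crawl at walking speed. That doesn't hold in every model, so check your crawled against walked times.
- Run a CNO versus vehicle crossover in both groups, at least 48 hours apart, starting each task about 30 minutes after injection in separate sessions. Include intermediate and narrow beams, as either may be the one to show a difference. A deficit on vehicle would implicate expression or surgery.

Then map expression blind, with exclusion criteria set beforehand, checking for spread into the dentate, fastigial and vestibular nuclei.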